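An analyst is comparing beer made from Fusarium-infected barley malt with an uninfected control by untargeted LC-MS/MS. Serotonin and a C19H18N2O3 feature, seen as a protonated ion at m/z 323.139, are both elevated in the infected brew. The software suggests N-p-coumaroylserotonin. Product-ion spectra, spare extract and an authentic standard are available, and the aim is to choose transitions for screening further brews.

Aromatic amides of identical formula can divide their oxygens differently between the acyl and amine halves, and the acyl fragment reveals the division.

**Question 1. What should the analyst inspect before accepting the name?**

She should inspect the sample's acyl ion, since serotonin levels and overall spectral resemblance cannot settle the identity. Coumaroylserotonin gives 147.044. In such beer, expect cinnamoyl near 131.049 instead. The amine then weighs 323.139 − 131.049 = 192.090, one oxygen more than serotonin.

**Question 2. If she finds cinnamoyl, what should she monitor?**

She should monitor 323.1 → 131.05, evaluate 103.05 and 77.04 as qualifiers, and tune with the infected brew's extract. The standard's 147.04 channel is useful during development, but alone it could miss the marker completely. Her new signals must coelute with the untargeted feature and exceed the control's.

**Question 3. What can she then claim?**

If spiked standard elutes separately with its different acyl ion, she can exclude coumaroylserotonin. The amine remains unconfirmed, so she reports relative responses for a putative oxygenated cinnamoyl-serotonin derivative. Evidence across materials is thin, so each new matrix needs its own fragment check.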